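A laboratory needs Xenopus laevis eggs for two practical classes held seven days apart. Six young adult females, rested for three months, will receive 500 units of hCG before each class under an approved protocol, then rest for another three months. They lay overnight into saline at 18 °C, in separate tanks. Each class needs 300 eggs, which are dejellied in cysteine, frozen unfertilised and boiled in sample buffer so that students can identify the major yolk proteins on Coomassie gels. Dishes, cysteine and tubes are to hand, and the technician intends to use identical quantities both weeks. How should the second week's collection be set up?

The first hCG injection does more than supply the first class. It also means that the females come to the second collection only a week after laying, so it is worth asking whether they can still provide enough eggs of the kind required.

For numbers, the margin is wide. Six females need to average only fifty eggs each, and a single ordinary clutch of a thousand or more would cover the class several times over. The ovary holds oocytes at all stages and is not emptied by one ovulation. Even much smaller clutches, or a couple of frogs that did not respond, would leave enough.

As for quality, a change in fertilisability would matter to a class studying embryos, but these eggs never meet sperm. They are dejellied, frozen and boiled, and the students need only see the major yolk proteins. Those accumulate while the oocyte grows and make up most of its protein, so eggs from either week should give the same prominent bands.

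The second week should simply repeat the first, with the same six females, 500 units of hCG each and separate tanks of saline at 18 °C. Identical dishes, cysteine and tubes will do for the 300 eggs.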